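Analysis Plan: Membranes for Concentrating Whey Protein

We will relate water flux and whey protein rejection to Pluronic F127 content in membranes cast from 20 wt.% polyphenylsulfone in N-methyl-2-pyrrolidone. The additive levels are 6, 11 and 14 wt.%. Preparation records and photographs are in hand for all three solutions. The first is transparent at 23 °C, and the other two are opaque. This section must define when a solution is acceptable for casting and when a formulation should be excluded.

No formulation will be excluded for opacity until it has been chilled and returned to room temperature. At 11 and 14 wt.% additive, the two-phase region extends from 20 °C to the solvent's boiling point. Searching for a warm clearing temperature would therefore wrongly eliminate both.

1. Dissolution (120 °C, about 5 hours) and degassing (60 °C, about 12 hours) will be completed first. Any layers will be gently remixed after cooling.
2. The two opaque solutions will be held sealed at about −16 °C. Gelation will not count as failure. Because no duration is established, we will begin with overnight.
3. Flasks will reach 20–25 °C unopened and without applied heat.
4. Acceptance will require transparency, smooth flow and the absence of layers or lumps. Hazy batches will receive a longer chill.
5. Accepted solutions will be cast at once with room-temperature tools.

The cleared state is metastable and relies on slow demixing, so we will report time since thawing beside each flux and rejection value and monitor a reserved aliquot. The 6 wt.% solution needs no chilling. Water bath temperature will be fixed because it also affects membrane performance.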